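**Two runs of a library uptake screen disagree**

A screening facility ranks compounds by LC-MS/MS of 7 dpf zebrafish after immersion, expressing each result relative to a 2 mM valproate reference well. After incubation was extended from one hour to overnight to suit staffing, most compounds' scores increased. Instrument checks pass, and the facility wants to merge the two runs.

**Likely cause:** The reference may have fallen. Longer immersion need not produce higher tissue levels, because larval uptake and elimination can change. Expect valproate to follow about 1 : 3 : 1 at 5 min, 1 h and 18 h, staying near 1–3% of the bath. That alone could triple an unchanged compound's score.

**Remedy:** Keep the runs separate and inspect absolute levels, using µM = (ng/g) / molecular weight at 1 g/mL. The decline is not seen everywhere, so confirm it locally. Sample the reference and representative compounds at 5 and 30 min and at 1, 3, 8 and 18 h, pooling at least six larvae on each of three days. Standardize a brief wash and add a dip-and-wash blank. Matrix calibration should span 0.1–10% of the bath for valproate and exceed 100% for lipophilic compounds, which may decline much less.

Check the spent medium's drug content and pH, larval health and metabolites before blaming metabolism. Rank compounds only at matched, stated times.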